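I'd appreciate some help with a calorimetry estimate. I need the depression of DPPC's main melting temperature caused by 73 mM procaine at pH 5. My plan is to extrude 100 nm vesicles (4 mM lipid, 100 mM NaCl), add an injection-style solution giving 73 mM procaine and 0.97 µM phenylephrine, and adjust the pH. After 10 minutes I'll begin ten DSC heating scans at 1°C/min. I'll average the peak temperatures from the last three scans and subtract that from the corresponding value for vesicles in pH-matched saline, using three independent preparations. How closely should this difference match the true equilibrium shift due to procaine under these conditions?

My first question is how large the signal should be. With a pKa near 9, procaine is almost entirely cationic at pH 5 and partitions weakly, but at 73 mM I would still expect a depression of roughly one to a few degrees. With only 4 mM lipid, binding will barely deplete the solution.

Could phenylephrine contribute? There is about one molecule per 4,000 lipids. For DPPC, melting near 314 K with an enthalpy around 35 kJ/mol, the ideal depression is roughly 23 K times the solute mole fraction in the fluid membrane. Even if every phenylephrine molecule entered the bilayer, that would give only about 0.006°C, and most will stay in water. I can dismiss it.

Next I wonder whether procaine added outside reaches the inner leaflet. Ten minutes with gel-phase vesicles may well be too short, and the initial osmotic imbalance could also distort the first scans. However, DPPC becomes much leakier to small ions at its transition, and seven heating and cooling cycles precede the scans being used. For 100 nm vesicles, those hours of cycling should largely remove the concentration, pH and osmotic gradients.

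Does that time allow degradation? Both procaine and DPPC are esters, but procaine is quite stable at pH 5, and lipid hydrolysis should be slight over hours at ordinary DPPC scanning temperatures. The pH-matched reference, given the same scans, will cancel much of any lipid ageing.

I expect the difference to match the equilibrium procaine shift closely, to within roughly 0.1–0.2°C, limited mainly by locating the broadened peak of extruded vesicles. Agreement among scans eight to ten, without a continuing drift, would confirm that the samples have settled.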